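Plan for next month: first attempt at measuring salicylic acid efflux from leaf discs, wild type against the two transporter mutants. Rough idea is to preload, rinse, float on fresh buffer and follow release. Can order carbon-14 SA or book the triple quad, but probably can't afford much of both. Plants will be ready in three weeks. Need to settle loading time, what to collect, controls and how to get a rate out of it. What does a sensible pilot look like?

I'd buy carbon-14 SA, since counting makes time courses cheap, and save one triple quad session for checking conjugation. Choose the triple quad instead if endogenous SA matters most.

First, load spare wild-type discs for 15, 30 and 60 minutes in about 10 µM SA (0.5 µCi/mL), 5 mM MES, pH 5.7. Take the shortest loading giving good counts, because SA becomes trapped as glucoside.

Then use four plants per genotype, with five discs per 2 mL. Rinse quickly three times, collect and replace the buffer at 2, 5, 10, 20, 40 and 60 minutes, and count the solubilized discs with quench correction. Include time-zero, ice-cold and freeze-thawed discs.

Plot log fraction remaining against time, and compare slopes after the fast wall washout. Using fractions corrects for unequal loading. On the triple quad, measure SA and its conjugates in both discs and buffer for each genotype, since free SA alone can reflect conjugation as much as transport.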